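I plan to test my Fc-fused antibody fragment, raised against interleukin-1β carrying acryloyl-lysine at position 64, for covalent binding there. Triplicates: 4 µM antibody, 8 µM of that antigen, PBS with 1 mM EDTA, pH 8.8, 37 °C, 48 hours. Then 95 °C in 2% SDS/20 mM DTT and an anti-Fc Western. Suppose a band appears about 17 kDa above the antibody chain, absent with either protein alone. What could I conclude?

On mixing, an antibody with reasonable affinity will be occupied within minutes and remain mostly bound for two days. The acrylamide group at position 64 is a weak electrophile that survives well in water. If binding holds it beside a suitable lysine, histidine or cysteine, it experiences a very high local nucleophile concentration, and pH 8.8 favours slow Michael addition.

Unbound antigen also collides with antibody throughout the incubation, so nonspecific joining is possible. However, 8 µM for 48 hours amounts to an exposure of only about 1.4 molar seconds. With rough rate constants of 10^-5 to 10^-4 per molar per second for surface amines at this pH, and a few dozen amines per chain, that gives well under one percent conversion. An exposed thiol would react faster, but antibody cysteines are mostly paired. Random reaction could therefore give a trace on a sensitive Western, but is unlikely to give a substantial band.

The cysteines of IL-1β could also exchange with antibody disulfides during the warm, alkaline wait. Those links would be broken by heating in SDS and 20 mM DTT, which also separates noncovalent complexes. Unfolding ends the proximity effect, and DTT competes for remaining acrylamide, so the adduct is unlikely to form during sample preparation.

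The band would indicate a covalent adduct of one IL-1β molecule with one antibody chain, most likely formed by binding-directed reaction at acryloyl-lysine 64, particularly if an appreciable fraction of the chain shifts. The single-protein lanes do not themselves locate the bond. Parallel incubations with unmodified IL-1β and with an unrelated Fc fusion, both expected to give little or no shift, would confirm dependence on the acryloyl group and on recognition. Identifying the linked residues would require mass spectrometry.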